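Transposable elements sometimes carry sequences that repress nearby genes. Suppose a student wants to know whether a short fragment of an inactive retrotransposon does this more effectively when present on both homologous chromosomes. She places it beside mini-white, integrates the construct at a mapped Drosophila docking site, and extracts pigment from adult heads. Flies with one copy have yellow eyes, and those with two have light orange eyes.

Darker homozygotes may still be substantially silenced. At some docking sites, unaccompanied mini-white roughly doubles its pigment output when made homozygous, while at others the increase can be around tenfold. This excess is called pairing-sensitive activation, although pigment cannot distinguish true activation from a nonlinear response to expression. Its range is not well established, so every experiment needs a measured baseline.

Begin by integrating an otherwise identical reporter without the retrotransposon fragment at the same docking site. This control matters more than any later refinement, and its absence is why random insertions cannot be normalized in this way.

Next, raise heterozygotes and homozygotes of both lines. Match them for sex and age, and prepare replicate extracts of 30 to 50 heads so that pale genotypes are measurable. Call the test means T1 and T2 and the control means C1 and C2, where the numeral gives copy number.

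Calculate the repression indices C1/T1 and C2/T2. An index above 1 denotes repression, and one below 1 denotes activation. Then calculate the pairing-sensitive silencing score:

Score = (T1/T2) / (C1/C2).

Propagate uncertainty from all four terms. A score near 1 indicates little or no additional repression in homozygotes, whereas one clearly above 1 indicates pairing-sensitive silencing. If the student's line doubled and her control rose tenfold, the score would be 5. Always present the four means and both indices, because either zygosity can shift the score, and remember that precision deteriorates near background.

Finally, establish the scope of the result. If Polycomb is responsible, a Polycomb mutant background should darken only the test line, possibly just in transgene homozygotes. Repeat at several individually controlled sites before accepting or dismissing the fragment. Any mutated derivatives should show consistent effects at two or more sites where the intact fragment scores strongly. These adult eye measurements do not establish what the retrotransposon does at its original location.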